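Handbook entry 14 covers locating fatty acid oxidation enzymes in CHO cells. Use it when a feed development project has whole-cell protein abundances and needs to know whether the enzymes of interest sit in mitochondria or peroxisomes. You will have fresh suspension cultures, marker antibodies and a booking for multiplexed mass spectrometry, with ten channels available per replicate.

1. Choose finely stepped differential centrifugation. It can distinguish these organelles, probably by size, where an 8–18% iodixanol density gradient leaves them close.
2. Lyse gently in isotonic, detergent-free sucrose to preserve them, then clear at 200 × g.
3. Quantify nine successively harder pellets, reaching 120,000 × g, plus the supernatant. Compare profiles normalised to sum to one, since impure fractions still give distinct patterns.
4. Pilot with markers, especially for the difficult pairs: peroxisome/ER, ER/plasma membrane and lysosome/mitochondrion. Evidence is limited and mixed, and denser gradients after pelleting work well for mouse liver.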